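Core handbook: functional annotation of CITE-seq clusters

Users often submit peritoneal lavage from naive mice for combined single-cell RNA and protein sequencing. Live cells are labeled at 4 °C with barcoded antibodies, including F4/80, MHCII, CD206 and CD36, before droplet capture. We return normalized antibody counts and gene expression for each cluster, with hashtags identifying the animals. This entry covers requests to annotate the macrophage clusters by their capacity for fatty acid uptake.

1. Separate MHCII+CD206+ macrophages from F4/80-high residents, because pooled values mostly reflect the abundant residents.
2. Do not rank by CD36 antibody counts. Barcoded antibodies, like fluorescent ones, see only the chilled surface. MHCII+CD206+ cells label more weakly but take up more fatty acid, and MHCII-high cells display extra CD36 within 20 minutes at 37 °C, perhaps through trafficking.
3. Base provisional labels on Cd36 and Pparg RNA, since both are higher in the high-uptake subset. Disagreement with the antibody need not be a technical fault.
4. Request intracellular CPT1A and SDHA staining and a live-cell TMRM measurement. These also follow uptake in this pair of subsets, whereas cell size does not.
5. Validate on fresh cells, because expression cannot establish function. Use 5 µM BODIPY C16 in RPMI with 0.5 mM BSA for 20 minutes at 37 °C, wash twice in cold BSA buffer, stain, and immediately compare subsets by flow within each animal.
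6. Divide warmed by cold CD36 intensity per subset, subtracting background first. A value above one suggests that the barcodes understated available receptor.

Retest the order for inflamed samples or other tissues.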